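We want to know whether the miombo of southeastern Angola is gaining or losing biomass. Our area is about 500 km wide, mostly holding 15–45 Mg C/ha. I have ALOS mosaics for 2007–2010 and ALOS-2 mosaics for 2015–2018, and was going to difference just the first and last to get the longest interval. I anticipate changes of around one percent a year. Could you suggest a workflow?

Use all eight years, unless one is widely striped. Path artefacts and a possible 1 dB sensor difference, roughly 25% in power, could swamp your trend. Moisture correction alone is insufficient insurance, since in practice it can leave the sensors disagreeing.

First remove the offset at stable sites away from wetlands and steep ground, remembering that this also removes their real average growth.

At one hectare, compute 100 × (late − early) / (early × years elapsed) in linear power for every pair. In overlapping 240 by 90 km windows, group pixels by days between acquisitions. Flag groups whose lower quartile, upper quartile or share of wooded pixels above the all-pair median falls outside the window's 10th–90th percentiles. Mask areas flagged by most of their windows.

Weight each year's backscatter and date by its surviving pairs, convert both composites to biomass, and divide their difference by the interval.

This approach is practical, although its superiority is unproven. Keep any moisture correction that demonstrably helps. Accept the screened map if path edges fade, known clearings persist and withheld stable sites move less than under plain averaging.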